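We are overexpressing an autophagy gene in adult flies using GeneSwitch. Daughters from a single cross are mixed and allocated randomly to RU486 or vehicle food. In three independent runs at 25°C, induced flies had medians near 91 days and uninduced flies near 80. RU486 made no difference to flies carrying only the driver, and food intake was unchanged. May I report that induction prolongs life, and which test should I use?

Data like yours come from dividing one batch of sisters between two foods, so both arms begin with the same genotype and the same microbial exposure.

Trouble arises when mutant and control come from separately maintained stocks. A silent infection such as Nora virus in the control can then mimic an extension of perhaps 30–60%, often with a plausible-looking control median of 45–60 days. That design calls for RT-qPCR on each stock and, if any is positive, embryo bleaching, recolonization without untested feces, and later retesting.

Your random split of one cross leaves no route for a parental stock's virus to enter just one arm. The uninduced flies also live a healthy 80 days, and you have checked the drug's own effect.

Proceed as normal. Take each arm's median from each run, fit an ANOVA with run as a block, and correct for multiple comparisons when including the driver-only contrast. If the difference holds, report an extension of about 14% on induction, with its confidence interval and the absolute medians.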